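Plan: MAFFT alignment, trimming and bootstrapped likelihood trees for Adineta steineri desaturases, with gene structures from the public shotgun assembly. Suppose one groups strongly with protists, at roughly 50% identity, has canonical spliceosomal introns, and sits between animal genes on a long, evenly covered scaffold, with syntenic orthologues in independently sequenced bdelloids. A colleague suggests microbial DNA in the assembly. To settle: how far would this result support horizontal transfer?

Let's trace how foreign DNA could get here. Culture water and food bring microbes, some stick to the rotifers or remain in their guts, and lysis releases everyone's DNA. Extraction columns and reagents can add traces, library ligation can make occasional chimeras, and the assembler can misjoin repeats. So our colleague's suggestion is reasonable, and introns alone don't answer it, because protists have spliceosomal introns too.

What would those steps have to accomplish, though? They would need to put a contaminant between animal genes, at the host's coverage, and then put its orthologues in the same position in independently sequenced bdelloids. Shared food or kits could supply the same contaminant, but they would not reproduce the same joins. We can dismiss contamination. The 50% identity fits an old acquisition or an unsampled donor, but says little on its own.

Now we consider what the analysis does to the sequences. MAFFT will align poorly conserved regions regardless, trimming can leave few sites beyond the histidine boxes, and bootstrapping can strongly support a long-branch artefact. At roughly 50% identity, however, we should have plenty of reliably aligned sequence, so a wholly spurious grouping is unlikely. The remaining biological alternative is an ancient paralogue lost from other animals. That becomes competitive if our gene is merely sister to a few protists or has overlooked animal orthologues. If it nests within a broadly sampled protist clade, we would need many independent losses, and one transfer is much simpler.

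We can therefore treat the gene as a real part of the rotifer genome, and the result as strong support for horizontal transfer before the sampled bdelloids diverged. Synteny establishes residence, while the tree supplies the evidence of foreign origin, so it should include the closest animal and fungal homologues. We could not yet name the exact donor or the enzyme's activity.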